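What else must happen before an assay says yes? A bacterial virus forms a plaque, a clear spot in a bacterial lawn, only if successive infections spread through the agar. It can multiply in a strain without managing that, so plaque counts overlook some real hosts.

A T cell's recognition of healthy tissue is often judged by the cytokine TNFα. Yet cells can discharge their granules with TNFα near background, probably because making cytokine takes a stronger stimulus. In each case, a real event goes unrecorded because a more demanding one does not follow.

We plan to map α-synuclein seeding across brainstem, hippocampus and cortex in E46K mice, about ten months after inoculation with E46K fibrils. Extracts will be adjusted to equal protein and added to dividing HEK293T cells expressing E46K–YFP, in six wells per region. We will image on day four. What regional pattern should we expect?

The seed corresponds to the multiplying virus or the recognising T cell, and fluorescent inclusions to the plaque or cytokine. Expect a map that may be flat at background, even where inclusions are abundant in the tissue. Affected regions would be recorded as spared.

A matching sequence does not ensure detection. These seeds possibly extend too slowly to persist in cells that divide daily, although this has not been tested directly. The parallels call for another kind of measurement, but here a change of reporter is enough.

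1. Use full-length α-synuclein–YFP with both E46K and A53T, which speeds aggregation.
2. Validate it on brain independently shown to contain aggregates, because recombinant fibrils can trigger reporters that miss brain seeds.
3. On day four, divide aggregate fluorescence by cell count, and compare with control-inoculated brain in the same line.
4. Check negative regions by phosphorylated α-synuclein staining and blots for insoluble protein.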